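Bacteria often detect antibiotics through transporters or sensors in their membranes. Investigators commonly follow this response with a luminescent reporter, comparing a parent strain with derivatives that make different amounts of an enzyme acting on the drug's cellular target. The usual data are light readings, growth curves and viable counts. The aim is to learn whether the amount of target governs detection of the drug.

Determine whether changing the target shifts the half-maximal dose, or EC50, for that drug while sparing drugs with other targets. At low occupancy, the amount of complex is roughly [drug][target]/Kd, where Kd is the dissociation constant. Cells with more target should thus need less drug to respond.

Brightness alone is a poor guide. Overproducing a target-consuming enzyme can remove half the signal nonspecifically, with no warning from growth or viable counts.

Begin by including a strain that accumulates the target, usually through deletion of the main consuming enzyme. Accumulation may expose an effect that attempted depletion misses. Where a pathway model exists, pick a change predicted to leave adjacent intermediates alone.

Next, expose each strain to a subinhibitory series running from no drug to the plateau, if attainable. The drug-free wells reveal whether the target signals by itself. Record luminescence per OD at an early steady state, about half an hour for Bacillus subtilis BceAB.

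Examine the unscaled plateaus before setting each strain's minimum to 0 and maximum to 100. Fit y = 100/(1 + (EC50/dose)^h), where h is the slope, first with a shared EC50 (model 1) and then with separate values (model 2). Using residual sums of squares and degrees of freedom, test F = [(SS1 − SS2)/(df1 − df2)]/(SS2/df2).

Then repeat the series with drugs that reach the same sensor through different targets, and with a related sensor. A catalytically dead enzyme is no substitute, because the activity itself may upset the whole pathway. Finally, complement deletions, and express any self-regulating sensor from an independent promoter.

A curve displaced sideways, with its shape and the controls unchanged, supports target dependence, although it does not establish direct binding. A lowered plateau with superimposable scaled curves and similarly weakened controls points to a general effect. Severe depletion might also lower the plateau, so the controls decide. Without these comparisons, report dimming as inconclusive.

The method rests on one species, with target levels inferred from modeling, and results elsewhere are mixed. Check it in your system with a drug of known behavior. Some pools, such as lipid II, resist manipulation, and light reflects transport only where signaling is known to track it.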